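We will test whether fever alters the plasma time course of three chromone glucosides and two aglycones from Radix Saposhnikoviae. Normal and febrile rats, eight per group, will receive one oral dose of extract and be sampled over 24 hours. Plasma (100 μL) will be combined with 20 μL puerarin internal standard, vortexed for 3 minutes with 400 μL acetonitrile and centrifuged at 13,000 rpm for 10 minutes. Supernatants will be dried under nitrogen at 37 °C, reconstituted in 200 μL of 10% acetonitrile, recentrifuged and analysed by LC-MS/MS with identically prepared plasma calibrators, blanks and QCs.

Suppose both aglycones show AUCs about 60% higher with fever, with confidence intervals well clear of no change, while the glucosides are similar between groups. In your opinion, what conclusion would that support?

Let's travel with a chromone glucoside. After dosing, we sit in the gut, where we may be absorbed intact or lose our sugar to intestinal or bacterial enzymes. As an aglycone, we cross the gut wall more easily, join the aglycone already present in the extract and face the liver. Fever could change our transit, conversion, absorption or clearance, and all of those would be real effects on exposure.

Now we're drawn into a tube. Could we lose our sugar while waiting and masquerade as circulating aglycone? Plasma has little suitable glucosidase activity, and acetonitrile removes the enzymes before we reach the warm drying step. Our glycosidic bond tolerates 37 °C well. To create a 60% difference, conversion would have to be substantial and selective for febrile samples, and we'd expect the glucosides to fall. They haven't, so this is unlikely.

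Next we enter the ion source. Could febrile plasma boost our signal relative to the calibrators? Its composition does differ, but most acute-phase protein is now in the pellet. What remains would need to raise both aglycones by 60% relative to puerarin while sparing all three glucosides. A modest matrix effect is plausible, but one that large and selective is unlikely.

We can conclude that fever, as produced in this model, raises systemic exposure to the two aglycones by about 60%, without a detectable change in glucoside exposure. AUC alone doesn't tell us whether greater formation, better absorption or slower elimination is responsible, though peak times and terminal slopes may help distinguish them.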